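A network modeller would reasonably suppose that shuffling trained connections destroys only what was learned. It can also strip busy neurons of adequate inhibition, probably unsettling the whole simulation, so the resulting failure exaggerates the value of learned wiring.

Likewise, mutations intended to stop the enzyme ThsA detecting its signal can turn it on and kill leaf tissue, possibly because the detector also keeps it idle. Both supposed controls change a second property.

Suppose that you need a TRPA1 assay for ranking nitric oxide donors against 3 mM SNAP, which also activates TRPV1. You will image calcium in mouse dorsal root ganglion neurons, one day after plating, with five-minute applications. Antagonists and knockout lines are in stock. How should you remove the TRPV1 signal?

Silencing one contributor can disturb another that relies on it. Deletion is your shuffle or detector mutation, and TRPA1 sensitivity, which TRPV1 may sustain, is the second property. Active donors could therefore look inert.

TRPV1 knockouts can lose nearly all slow, TRPA1-mediated SNAP responses while still answering strong mustard oil. Evidence is scant and mixed across labs, and many lidocaine and hemin responses persist, so check each donor.

1. Begin with wildtype cells and 1 µM BCTC, added three minutes early. This TRPV1 block largely spares slow SNAP responses.
2. Confirm TRPA1's involvement with 100 µM AP-18.
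3. Pilot knockouts alongside, comparing amplitudes and responder counts.
4. Where only knockouts fail, test rescue with 100 µM forskolin plus 50 µM m-3M3FBS for ten minutes, and rank donors under acute blockade.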